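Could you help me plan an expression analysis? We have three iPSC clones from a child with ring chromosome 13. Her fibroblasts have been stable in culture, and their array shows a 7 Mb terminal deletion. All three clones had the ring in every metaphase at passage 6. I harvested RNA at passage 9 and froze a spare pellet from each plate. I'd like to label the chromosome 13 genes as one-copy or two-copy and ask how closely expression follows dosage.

Run SNP copy-number arrays on those spare pellets before labeling anything. In iPSCs, sister chromatid exchange can create dicentric or interlocked rings that break and lose large segments. What remains may still look like a ring in every metaphase, so her stable fibroblasts and your karyotypes cannot establish dosage at passage 9.

Compare each clone separately with the fibroblast profile. Convert each segment's log2 ratio L to mean copy number with C = 2 × 2^L, using regions of known dosage to calibrate noise and signal compression. Label genes one-copy or two-copy only where C fits within noise. Exclude intermediate segments or model them continuously, and flag gains.

Next, inspect the genotypes. Two copies with no heterozygosity along chromosome 13 mean that the ring was lost and the normal homologue duplicated, restoring even the deleted end. Look for trisomy 12 or 17 too.

Where an array contradicts your metaphase counts, follow the array, since it sampled the culture that supplied the RNA. Keep her original breakpoints for any clone whose pellet confirms them.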